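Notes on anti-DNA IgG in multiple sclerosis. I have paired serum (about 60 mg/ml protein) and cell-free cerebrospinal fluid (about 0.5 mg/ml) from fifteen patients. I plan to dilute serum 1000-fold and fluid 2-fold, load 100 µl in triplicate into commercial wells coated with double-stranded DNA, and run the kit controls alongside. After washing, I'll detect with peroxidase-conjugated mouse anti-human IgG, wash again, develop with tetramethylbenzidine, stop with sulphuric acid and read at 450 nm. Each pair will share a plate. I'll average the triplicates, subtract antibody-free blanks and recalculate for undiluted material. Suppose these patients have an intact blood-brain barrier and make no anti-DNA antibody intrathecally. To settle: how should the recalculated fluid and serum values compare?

The recalculated fluid values should be a few hundred times lower than the serum values, roughly 200- to 500-fold, wherever both are measurable.

With an intact barrier and no local synthesis, anti-DNA IgG enters the fluid in the same proportion as other plasma IgG. Typically, about 10 mg/ml in serum yields 0.02–0.05 mg/ml in fluid. The gap exceeds the 120-fold difference in total protein because IgG crosses less readily than albumin. My dilutions differ 500-fold, so the wells will receive about 10 µg/ml of IgG from serum and 10–25 µg/ml from fluid. Raw absorbances should therefore be of similar size, with the difference emerging on recalculation.

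Could other components of such lightly diluted fluid supply that absorbance? They would have to survive washing and then bind the anti-IgG conjugate or oxidize the substrate. The fluid is cell-free and contributes only 0.25 mg/ml protein, less than serum at a routine 1:100 dilution, so appreciable background from them is unlikely. I'll keep the dilutions as planned.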